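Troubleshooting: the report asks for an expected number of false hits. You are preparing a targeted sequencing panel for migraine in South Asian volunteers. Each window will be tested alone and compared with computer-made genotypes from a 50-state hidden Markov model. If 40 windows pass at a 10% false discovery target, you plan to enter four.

Measure the rate first. These comparison genotypes, or knockoffs, exceed their target for common and rare variants in simulated European-like sequences tested window by window. Whether your panel shares the problem is unsettled, but if so, four is an undercount.

Simulate a few hundred traits with known causal variants on a typical 200 kb of your normally processed genotypes. Run the pipeline, raising effects if almost nothing passes. Separately for rare and common variants, average the fraction of selected windows without a causal variant, treating empty runs as zero.

Keep the pipeline if both averages meet 10% within simulation error. Otherwise, report the simulated rate, or try five sequential regression knockoff sets and recheck. These hold the target in the European-like simulations. Keep one variant per cluster at |r| > 0.75, regress each on its neighbours and their existing knockoffs, and add permuted residuals to the fits.

A user asks, "What actually goes wrong, and would knowing change this?" Poorly copied correlations may favour noncausal windows, and haplotype estimation could be responsible. Neither is proven. The check counts errors whatever their source, so run it before filling in the report.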